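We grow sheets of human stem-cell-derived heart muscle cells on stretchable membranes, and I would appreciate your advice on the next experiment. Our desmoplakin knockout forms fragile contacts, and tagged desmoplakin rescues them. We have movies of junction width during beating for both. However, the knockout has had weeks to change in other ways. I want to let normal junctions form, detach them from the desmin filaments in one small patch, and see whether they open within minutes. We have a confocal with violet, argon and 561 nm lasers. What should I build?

Build desmoplakin as two chains held together by AsLOV2 V416L and Zdk2. The pair bears moderate loads in darkness and separates under weak blue light. V416L rebinds about three times more slowly than wild type, which helps keep the linkage open between pulses. Avoid fast-rebinding I427T.

A covalent PhoCl or PhoCl2c insert looks safer, but tension may not make it release. In talin, even a few hundred times more light should not be expected to work, although the reason is unknown and other proteins may differ.

1. Pick an insertion-tolerant site between the plaque-binding and filament-binding regions. Make N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment.

2. Coexpress them in your knockout. Require rescue in darkness with both chains, and none with either alone.

3. Consider the load. The fraction of links surviving for time t is exp(−t/lifetime), with lifetimes of roughly three minutes at 11 pN and just over one minute at 16 pN. A minute at the higher load therefore breaks about half. Sustained loads near 20 pN may be too much, and this is not a permanent cut.

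4. Image at 514 and 561 nm. Avoid 488 nm, including for calcium dyes, because it opens the pair.

5. Pulse the patch repeatedly at 458 nm, beginning near 3 mW/cm² with four scan iterations. If little happens, shorten the intervals while staying below exposures that affect controls.

6. Give identical light to cells carrying insensitive AsLOV2, with C450A, L514K, G528A, L531E and N538E combined. They should not respond.

7. Follow both colors to verify separation. Compare junction width and cell area with baseline and with unlit patches.

8. Repeat under applied stretch, since disconnected desmoplakin may matter only during external pulling. Consider another split site before calling the linkage dispensable.

Experience is limited to two proteins in cultured cells, so check that your unlit junctions withstand both beating and stretch.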